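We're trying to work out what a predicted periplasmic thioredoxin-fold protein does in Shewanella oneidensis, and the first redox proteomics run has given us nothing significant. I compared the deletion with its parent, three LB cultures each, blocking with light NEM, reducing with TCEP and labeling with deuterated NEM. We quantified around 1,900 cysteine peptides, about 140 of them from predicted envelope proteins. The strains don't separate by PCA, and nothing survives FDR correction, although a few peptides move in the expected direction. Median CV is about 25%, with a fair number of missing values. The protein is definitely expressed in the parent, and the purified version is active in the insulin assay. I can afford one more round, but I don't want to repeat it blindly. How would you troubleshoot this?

My best bet is that aerobic LB doesn't call on this protein, or another oxidoreductase covers for it. Thin envelope coverage and three replicates could also hide real changes.

Before spending the run, screen parent, deletion and complemented strains for anaerobic growth on fumarate, DMSO and Fe(III), copper sensitivity and motility. Add a heme stain, since NEM labeling misses heme-bound cysteines.

If a phenotype appears, use that condition with five or six replicates, blocking thiols before enriching the envelope. Analyze percent oxidation and protein abundance, because misfolded substrates often disappear.

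Otherwise, spend it on pulling down a tagged resolving-cysteine mutant, with a control lacking both active-site cysteines. Confirm DTT-sensitive adducts by western first, since trapping works best for reductases and the insulin assay doesn't establish direction in vivo.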